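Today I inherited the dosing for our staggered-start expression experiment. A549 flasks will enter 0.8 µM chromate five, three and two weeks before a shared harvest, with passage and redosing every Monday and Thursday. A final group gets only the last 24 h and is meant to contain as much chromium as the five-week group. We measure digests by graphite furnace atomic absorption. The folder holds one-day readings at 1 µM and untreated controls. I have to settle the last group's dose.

I could extrapolate from the folder. Chromium is trapped as Cr(III), so constant uptake and daily doubling would give a plateau at twice the first day's level. But passaged A549 cells can settle at about a third of that first-day level, making the prediction roughly sixfold too high. Redosing and slower growth do not guarantee a rise, and neither staggered starts nor the furnace changes that. I need the long-term burden before I choose the short dose.

First, I will run 0.8 µM for two weeks and measure weekly to see whether it has levelled off. Harvest density, medium volume and time since dosing must stay fixed. Intracellular concentration is chromium amount / (cell number × mean cell volume).

Second, I need standards. Long exposure should give very roughly 60–100 times the medium concentration, against about 260 times after one day. I will centre the calibration on the digest equivalent of 70 µM and cover about 15–400 µM.

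Third, I will subtract untreated background from both burdens and calculate the matching dose as 1 µM × chronic burden / one-day burden at 1 µM. I anticipate something near 0.3 µM.

Fourth, I will test 0.1, 0.2, 0.3, 0.5 and 1 µM for 24 h at the chronic flasks' harvest density, then interpolate. Proportional uptake is uncertain at such low doses, and equalising density may narrow the difference.

Fifth, I will verify the match in sister flasks on harvest day. I also want samples one day after a feed and immediately before the next, in case the harvest misses a peak. Analysing spent medium will show whether chromium is being depleted.

These planning ratios rest on little evidence, and the roles of density, depletion and adaptation remain unsettled. They tell me where to start, and my own measurements will decide the dose.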